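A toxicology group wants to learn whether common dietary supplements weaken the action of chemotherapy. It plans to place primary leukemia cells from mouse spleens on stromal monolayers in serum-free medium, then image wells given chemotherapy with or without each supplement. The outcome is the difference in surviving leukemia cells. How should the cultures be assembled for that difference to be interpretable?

Software can count only nuclei that it can separate. Leukemia cells arriving in fresh medium can detach stroma into clumps, so a measured difference equals the true difference plus unequal counting losses. Shrinking that error requires keeping the layer attached.

Therefore, condition screening medium on separate stromal dishes for three days, centrifuge it, and immediately suspend the leukemia cells in it. Add one volume to the two already in each well, giving one third conditioned medium.

Support is limited and comes from human leukemia, so compare both media for detachment and, where layers hold, drug response.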